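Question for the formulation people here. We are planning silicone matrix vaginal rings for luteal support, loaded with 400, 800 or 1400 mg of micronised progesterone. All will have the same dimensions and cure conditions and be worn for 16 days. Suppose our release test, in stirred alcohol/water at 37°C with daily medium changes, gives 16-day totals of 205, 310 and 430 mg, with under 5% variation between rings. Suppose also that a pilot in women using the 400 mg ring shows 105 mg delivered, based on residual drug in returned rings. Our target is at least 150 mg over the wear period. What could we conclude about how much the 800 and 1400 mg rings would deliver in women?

Your laboratory totals rise roughly with the square root of loading, as expected when drug diffuses through a growing depleted layer of silicone. The pilot delivered about half the laboratory amount, and applying that fraction to the larger rings would give 159 and 220 mg. However, that assumes the same step limits release in both settings.

Stirred alcohol/water removes progesterone readily. In the vagina, this poorly soluble drug must cross a small volume of barely stirred fluid and then tissue. Extra loading shortens the path through silicone, but cannot raise the dissolved concentration above saturation, so it does little to speed those outer steps.

Exhaustion does not explain the shortfall, because nearly three quarters of the drug remained. Variation of 5% between rings is also far too small, and a residual assay error of that size would shift delivery by only about 15 mg, against a gap of 100.

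We can estimate how the resistance divides. If laboratory release follows the square root of time, 105 mg takes about four days. In women it took sixteen, leaving roughly twelve attributable to transport outside the ring. That implies a ceiling near 9 mg daily, or about 140 mg over the wear period, even if the silicone offered no resistance. Adding back the silicone resistance for each larger loading gives about 120 and 130 mg.

Those figures depend on the model. If alcohol substantially increases the silicone's permeability, part of the gap arises within the matrix, and loading would help more than I have calculated. Alcohol/water generally swells silicone little, so I favour the external limit, but one loading in women cannot establish it.

My forecast is therefore roughly 120 mg from the 800 mg ring and 130 mg from the 1400 mg ring, with both probably missing your target. Before committing to either, measure residual drug from a small 1400 mg pilot in women. I am confident proportional scaling is unjustified, and moderately confident that even the highest loading falls short.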